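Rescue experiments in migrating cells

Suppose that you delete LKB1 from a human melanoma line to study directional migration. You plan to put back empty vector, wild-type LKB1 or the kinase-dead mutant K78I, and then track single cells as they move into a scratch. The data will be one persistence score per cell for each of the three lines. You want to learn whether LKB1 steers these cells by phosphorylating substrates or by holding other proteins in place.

A mutant's rescue argues against a need for catalysis only if the mutant is inactive, and K78I reportedly keeps about 10% of wild-type activity. That remainder can matter. Transcriptionally, K78I cells lie nearer to wild type, while cells carrying the inactive D194A allele lie nearer to the knockout. K78I can also fail in one assay and work in another, so its reputation is no guide to how it will behave in migration.

Add a D194A line, and match LKB1 protein levels across the three lines that express it. Blot all four for LKB1 and phospho-SIK, a readout of LKB1 activity. A K78I signal above empty vector confirms residual activity, but keep D194A even if you see none, since weak activity can escape detection.

Once wild type has restored persistence, read the mutants together. Rescue by K78I alone suggests that a little activity suffices. Rescue by neither suggests that more is needed, provided that the mutants localize and bind their partners normally. Describe steering as kinase-independent only if D194A restores it too.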